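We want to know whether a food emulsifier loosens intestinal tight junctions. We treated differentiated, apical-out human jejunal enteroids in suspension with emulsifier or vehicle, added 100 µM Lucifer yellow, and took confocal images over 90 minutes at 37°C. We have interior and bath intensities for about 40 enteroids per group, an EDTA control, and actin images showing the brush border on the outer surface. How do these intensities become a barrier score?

Start from the routes the dye can take. For interior concentration C and bath concentration B,

dC/dt = k(B − C) + J,

where k describes leakage and J is active delivery to the interior.

In differentiated basal-out enteroids, J can be large, probably because the apical pump BCRP faces the lumen. Healthy lumens then brighten, and the barrier must be judged by retention. Reports of this are mixed across labs, so it needs checking in any basal-out culture.

Here the brush border faces outward. Apical pumps return dye to the bath, so J can be dropped. With an initially dark interior and constant k,

R = C/B = 1 − exp(−kt).

A brighter interior therefore means greater leakage, and ordinary exclusion scoring applies.

Divide each interior intensity by the adjacent bath intensity. Check that vehicle enteroids stay dark for 90 minutes and that EDTA controls fill. Choose a cutoff separating those populations, then compare the fraction above it in the emulsifier and vehicle groups at the same time point.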